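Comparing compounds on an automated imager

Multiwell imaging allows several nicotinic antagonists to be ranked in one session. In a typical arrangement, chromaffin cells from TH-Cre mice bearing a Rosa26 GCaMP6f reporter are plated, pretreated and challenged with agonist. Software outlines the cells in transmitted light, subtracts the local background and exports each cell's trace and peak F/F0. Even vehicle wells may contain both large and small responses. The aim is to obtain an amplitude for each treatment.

Sort cells by resting brightness before averaging any well. TH-Cre can give uneven expression even from Rosa26, and barely fluorescent cells may return ratios around sevenfold too small. A well rich in them will look inhibited.

The probable cause is autofluorescence (A), which remains in F0 beside the resting indicator signal (G). A real fold change R appears as 1 + (R − 1) × G/(G + A), so normalization removes expression only when G dominates.

Using vehicle wells at identical settings, plot peak ratio against baseline, and compare time to peak, half-width, noise and bleaching. Faint cells with normal kinetics suggest weak expression, whereas bright cells with small ratios suggest elevated resting calcium. Apply one brightness threshold throughout, preferably to images taken before treatment, and tabulate counts, amplitudes and kinetics for each class.

Because the evidence is slim and the mechanism unproven, stain for GFP and tyrosine hydroxylase and include reporter-negative wells to estimate A. Sox10-Cre may give more uniform plates, which should be confirmed across several animals.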